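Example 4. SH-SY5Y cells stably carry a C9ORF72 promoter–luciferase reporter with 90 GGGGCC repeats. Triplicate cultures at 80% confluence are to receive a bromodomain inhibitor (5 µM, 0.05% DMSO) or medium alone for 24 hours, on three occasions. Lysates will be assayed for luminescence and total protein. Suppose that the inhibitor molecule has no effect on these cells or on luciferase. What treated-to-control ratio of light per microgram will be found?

With the inhibitor itself assumed inert, the remaining difference between the groups is the solvent. Treated cultures receive 0.05% DMSO, roughly 7 mM, while controls receive none. Comparing against plain medium relies on the cells and reporter being indifferent to that amount, an assumption usually made for robust cell lines carrying simple promoters.

SH-SY5Y cells can differentiate, and a long GC-rich repeat can make an integrated reporter sensitive to chromatin state, so the assumption deserves examination. DMSO can alter both differentiation and transcription, but substantial effects generally require around 0.5–2%, often for days. The exposure here is ten to forty times lower and lasts only 24 hours. To move the ratio by even 20%, the solvent would have to change reporter output selectively relative to total protein at a dose that cultured cells normally tolerate well. A shift of a few per cent is more plausible. Direct interference with luciferase is less likely still, since removing the medium and lysing the cells dilutes the solvent further.

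Normalising to protein also assumes that both groups contain comparable cells with a similar reporter load. Repeats can be unstable, and cultures starting at 80% confluence may become crowded. However, both groups come from the same stable line, start at the same density and pass through at most about one division. Repeat drift and crowding are therefore shared and should cancel within each occasion, while the protein measurement corrects for small differences in cell recovery.

The expected treated-to-control ratio of light per microgram is about 1.0, with ordinary scatter of roughly 10–20%. A matched DMSO control would be the cleaner comparison, but its absence is unlikely to create an appreciable apparent drug effect at this concentration.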